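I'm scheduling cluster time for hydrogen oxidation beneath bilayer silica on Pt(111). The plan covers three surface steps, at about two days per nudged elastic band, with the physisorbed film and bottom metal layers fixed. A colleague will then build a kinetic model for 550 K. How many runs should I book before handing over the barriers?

The count depends on an unbonded overlayer having only one position worth calculating. Where its position during reaction is unknown, fixing it makes an arbitrary geometry look like a property of the chemistry.

On ruthenium, silica's lateral placement can move a barrier by some 0.7 eV, probably through ring alignment. I'd suspect similar sensitivity on platinum, though its size and direction need checking. Fixing the height probably adds excess repulsion too, so your colleague could identify the wrong slow step.

Book six covered-surface runs: three with the film fully relaxed, and three with its starting x and y fixed but z free. Add hydrogen entry and water escape through each silica layer under both treatments, making eight more, plus three bare-metal references. That is seventeen before restarts. Hand over the two film series as separate tables, and ask for a kinetic solution from each to see whether the difference reaches the rate.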